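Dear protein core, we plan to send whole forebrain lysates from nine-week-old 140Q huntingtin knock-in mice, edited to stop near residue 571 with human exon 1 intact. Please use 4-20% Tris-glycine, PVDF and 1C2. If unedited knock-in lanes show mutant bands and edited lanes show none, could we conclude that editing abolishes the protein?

Your positive control contains forms of the target that your samples lack. Such a control can succeed while the samples fail, because related molecules aren't necessarily detected equally well.

Unedited mice supply full-length protein and large fragments. Edited mice may show only an exon 1-sized species, despite the longer coding sequence. 1C2 can miss that species and PVDF can lose it, so you could mistake truncation for elimination.

We suggest nitrocellulose and mEM48, starting at 1:50, to detect both soluble fragment and aggregates. Expect edited mice to lose the larger bands but keep one near 50 kDa, which could run near 100 kDa on Tris-acetate. Outcomes differ across labs, so send enough to check both methods. Please include repeat-matched exon 1 transgenic lysate to locate the band, and wild type to exclude IgG heavy chain.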